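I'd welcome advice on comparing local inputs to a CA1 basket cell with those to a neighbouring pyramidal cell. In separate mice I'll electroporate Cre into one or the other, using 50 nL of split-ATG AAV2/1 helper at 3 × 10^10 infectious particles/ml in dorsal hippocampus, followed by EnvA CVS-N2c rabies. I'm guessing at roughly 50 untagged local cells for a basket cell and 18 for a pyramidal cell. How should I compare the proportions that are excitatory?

Start by injecting a few mice with everything except Cre. Your protocol yields up to about 20 labelled local cells per brain with no Cre at all, and they look like inputs because the tag isn't clearly detectable. They could account for your entire pyramidal sample and a much smaller share of your basket sample, so comparing raw percentages could create a difference or hide one.

Use the same lots and doses throughout, and keep one survival time for all three groups, as Cre-injected brains gain labelled cells over time. Tally distant cells separately. Medial entorhinal counts need no correction.

Take the largest local control count as your threshold. Any brain at or below it is indistinguishable from background. For the others, subtract it from both the cell class behind your claim and the local total. If the threshold were 20, a basket cell with 43 excitatory inputs out of 50 would retain 23 of 30. Treat that as a robustness check, since its accuracy as a wiring estimate is untested.

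With those numbers, conclude that the basket cell's local inputs are mostly excitatory, but make no comparison with an 18-cell pyramidal sample.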